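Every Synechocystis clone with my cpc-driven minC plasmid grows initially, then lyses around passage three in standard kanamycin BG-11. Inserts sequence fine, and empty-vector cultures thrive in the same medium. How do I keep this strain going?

Try much less kanamycin first. The cpc promoter is extremely strong and MinC inhibits FtsZ assembly, so the cells most likely enlarge without dividing until they lyse. Strong selection may worsen this by favoring more plasmid copies, so your strain might sustain only about a tenth of the empty-vector dose. That isn't certain in Synechocystis, so titrate.

Freeze your earliest cultures now in 5 to 8 percent DMSO at −80 °C. If you normally use 50 µg/mL, restart early cells near 3 µg/mL and test twofold steps from 50 to about 1.5, alongside plasmid-free cells. Early growth misleads, so follow five or more passages, checking supernatants for blue pigment from lysis. Choose a dose that retains the plasmid without lysis. If plasmid-free cells survive it, use early passages and verify the plasmid often. Confirm overexpression by immunoblot, since suppressors can take over.

Also compare passages one and two with the empty-vector control at the same dose under the microscope. Increasingly swollen spheres with few division constrictions would support a division block. If size stays normal until lysis, general overexpression stress is more likely, but lowering expression addresses that too.

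If no dose works, I'd rebuild this way.

- Use the nickel-inducible nrsB promoter, which has low background. Avoid trc, which is poorly repressed in Synechocystis.
- Integrate at a neutral site if time permits, for steadier dosage. Swapping the promoter on your current plasmid is quicker and may be enough.
- Select and maintain without added nickel, and freeze three independent clones immediately. If uninduced cells enlarge, reduce the cobalt in the trace metals, since it can weakly induce nrsB.
- Test 0, 0.5, 1, 2.5 and 5 µM nickel, following cell size for one to four days alongside an identically treated empty-vector control.
- Induce only disposable subcultures, and never passage from them.

If leak is still toxic, add a theophylline riboswitch. The copper-responsive petE promoter is another option, though it needs copper-free medium and is leakier. If you only want complementation, use native minC regulation in the chromosome.

Should you need data sooner, use fresh transformants at the first passage and treat the results as a severe overexpression phenotype. Follow cell counts or colony counts as well as OD, because cells that have stopped dividing keep gaining mass and can make a failing culture look healthy.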